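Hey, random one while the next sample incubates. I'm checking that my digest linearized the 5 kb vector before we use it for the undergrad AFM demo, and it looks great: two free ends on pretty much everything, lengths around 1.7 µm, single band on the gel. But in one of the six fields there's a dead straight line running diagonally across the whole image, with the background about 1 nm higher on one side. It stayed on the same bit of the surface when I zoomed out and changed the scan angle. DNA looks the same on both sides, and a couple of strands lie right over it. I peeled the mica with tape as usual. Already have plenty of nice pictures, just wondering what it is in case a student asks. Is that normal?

That's a cleavage step in the mica, and it's completely normal. Muscovite is a stack of aluminosilicate sheets, each about 1 nm thick, held together by potassium ions. Your tape removed one more sheet on one side of the line than on the other, leaving a step one layer high. These edges can be remarkably straight because the sheet often tears along a crystal direction.

If a student asks, you can walk them through the evidence you already have:

1. It stayed on the same patch when you changed the scan size and angle, so it belongs to the surface. A tip change or feedback glitch would usually follow the fast scan direction.
2. The surface stays higher on one side, as on a stair. A scratch would give a groove and a fibre would give a ridge.
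3. The height matches the known thickness of a single mica layer.
4. DNA lies across it and looks the same on both sides, as expected if the step was there before deposition and both terraces have the same chemistry.

It has no bearing on your digest. A 5 kb molecule at 0.34 nm per base pair should be 1.7 µm long, and with two free ends and a single gel band, your vector is ready for the demo. You would only need to cleave again if steps or loose flakes crowded most fields, in which case look for a complete, mirror-smooth sheet on the tape.

Do save that image, since it lets students compare a single crystal layer with a DNA molecule in one picture. To display it well, fit the levelling plane to just one terrace, because ordinary line flattening across the step distorts its height. A profile drawn perpendicular to the edge then lets them measure the layer thickness for themselves.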